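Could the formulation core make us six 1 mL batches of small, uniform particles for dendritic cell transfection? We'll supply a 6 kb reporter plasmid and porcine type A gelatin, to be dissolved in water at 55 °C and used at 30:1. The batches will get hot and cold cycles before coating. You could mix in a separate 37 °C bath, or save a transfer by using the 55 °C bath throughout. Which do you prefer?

Sharing a bath would treat building a structure and setting it as though they needed the same conditions. Yet a treatment that strengthens a finished complex can interfere while its components are coming together.

In your case, gelatin would meet DNA while too hot to hold its helices, which may be why mixing at 55 °C gives coarse, uneven particles. At 100:1 the diameter more than doubles. We would expect the same direction at 30:1, putting all six batches at risk.

We'll therefore use both baths. After dissolving the gelatin at 3 mg/mL, we'll equilibrate it and your plasmid, at 100 µg/mL, at 37 °C, then vortex equal volumes for one minute. Only the assembled particles will return to the heat, for four rounds of 30 minutes at 55 °C and 5 minutes on ice.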